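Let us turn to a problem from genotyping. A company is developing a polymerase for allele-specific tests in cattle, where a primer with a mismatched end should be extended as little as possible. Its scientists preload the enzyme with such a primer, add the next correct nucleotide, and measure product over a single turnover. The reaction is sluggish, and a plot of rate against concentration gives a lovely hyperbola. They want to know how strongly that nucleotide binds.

You probably want to read off the midpoint. If release is much faster than chemistry, shouldn't that be the net Kd? Only if nucleotide does nothing beyond filling the active site. Should a second molecule bind weakly and hurry the reaction along, the midpoint can be as much as an order of magnitude higher, and the curve may look just as lovely. So the essential move is to watch binding itself.

Put a fluorophore on the fingers domain, and make sure that activity and fidelity survive. First, prevent reaction with a dideoxy primer, using more DNA than enzyme. Nonhydrolyzable nucleotides may imitate the real substrate badly.

Second, titrate at equilibrium, from far beneath your kinetic midpoint. Correct for dilution and inner-filter absorption, and fit the net Kd.

Third, go to the stopped-flow. Vary nucleotide, [N], from tens of micromolar to several millimolar at constant free magnesium. Fit kobs = kclose[N]/(Kground + [N]) + kopen. Here Kground describes binding before closure, and the two rate constants describe closing and reopening.

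Fourth, measure release by capturing free nucleotide with excess unlabelled enzyme on extendable DNA. That rate should equal kopen, and Kground/(1 + kclose/kopen) should reproduce your titration.

Fifth, repeat the stopped-flow series to completion with a normal primer, and collect quench data under identical conditions. The missing hydroxyl could account for some of any discrepancy.

Sixth, fit all the raw data by numerical integration, sharing constants between primers only where justified. Extra equilibrated conformations won't explain a persistent gap, so if the simple scheme fails, try a nucleotide-activated branch. Examine confidence contours for every parameter.

Seventh, calculate how much product travels through that branch. It may matter mainly at millimolar concentrations.

Then report ground-state Kd, net Kd and rate midpoint separately, naming the primer. With only quench data, say Km. And remember that the second site comes from fitting one enzyme with one mismatch. These measurements tell you whether yours behaves likewise.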